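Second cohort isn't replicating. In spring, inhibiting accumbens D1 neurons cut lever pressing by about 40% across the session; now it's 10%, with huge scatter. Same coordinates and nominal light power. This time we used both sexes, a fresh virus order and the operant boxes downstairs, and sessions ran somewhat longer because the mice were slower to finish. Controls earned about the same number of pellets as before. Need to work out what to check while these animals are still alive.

My first suspect is weaker or patchier expression from the new virus, which would explain both the smaller effect and the scatter. Light delivery downstairs comes next. Unchanged pellet totals are only partly reassuring, because a pellet cap would hide differences in motivation. I'd check in this order, quickest first.

1. Reanalyze presses per minute in five-minute bins, over the spring session length. An early effect that fades suggests satiety, laser drift or inhibition weakening under prolonged light. If so, use shorter, fixed-length sessions.
2. Plot each mouse against its own baseline, labeled by sex, box and surgeon. Clustering by box suggests hardware, while responders and nonresponders throughout suggest expression or placement. If the sex used in spring still shows about 40%, follow up with a properly powered comparison.
3. Measure power at every cord tip, cold and after a full session, while turning the rotary joint. Confirm that the downstairs program delivers the same light timing. Clean or replace anything varying by more than about 10%.
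4. Compare the virus lots for construct, serotype, titer, dilution, thaw history and time since injection, and recheck genotypes. If expression time was under four weeks, wait two more and retest.
5. Compare percentage of free-feeding weight, lever force and pellet type, since slower mice may be less hungry or working harder. Match these to spring.
6. Retest the same mice in both rooms with verified power and counterbalanced light-on and light-off days. This is the most informative experiment while they're alive. Recovery upstairs implicates the setup, while failure in both points to the animals or virus.

Finish by perfusing with the implants in place, then measure the recovered fibers' transmission. Map expression and tip position blind to behavior, alongside spring sections, with exclusion criteria set beforehand. If expression is poor, pilot a new lot at two or three dilutions. If everything matches, spring may have overestimated the effect, so size the next cohort for a smaller one.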